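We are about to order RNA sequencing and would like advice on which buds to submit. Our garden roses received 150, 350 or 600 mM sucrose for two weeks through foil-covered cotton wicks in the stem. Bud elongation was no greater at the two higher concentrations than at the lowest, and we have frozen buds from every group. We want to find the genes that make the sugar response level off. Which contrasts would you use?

A plateau like this can arise because buds stop responding or because extra sugar never reaches them. Solutions of 300 mM or more can crystallize along cotton wicks, covered ones included. Your two higher groups therefore received unknown doses, and sequencing them cannot establish why the response levels off. Inspect any saved wicks for crystals, and repeat the feeding before ordering.

Keep all three concentrations, but deliver them all through the rachis, the central leaf stalk, so that wounding is comparable. Cut the leaf at the bud's node back to its two innermost leaflets, and put the cut end straight into a 1.5 mL tube of solution. Keep it immersed, recutting 0.5 cm after a week. Run matching mannitol controls the same way.

In parallel plants, include 3% ¹³C-sucrose and compare stems and buds with water-fed ones on days four and eight. Stem enrichment alone does not prove import into buds. Later delivery is unverified, so also weigh tubes against an evaporation blank.

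If delivery rises while growth stays flat, sequence each dose against its mannitol control and compare those contrasts.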